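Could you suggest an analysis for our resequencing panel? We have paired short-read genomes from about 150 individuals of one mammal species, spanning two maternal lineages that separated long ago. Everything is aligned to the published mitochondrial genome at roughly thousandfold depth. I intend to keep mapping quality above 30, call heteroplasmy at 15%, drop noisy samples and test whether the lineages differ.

Remap each individual to a reference from its own lineage first. Otherwise, expect the lineage farther from the published genome to show spurious extra heteroplasmy, even with your depth and thresholds.

Assign lineages with a coding-region tree, choose a complete, sound sequence near each root, and align everyone to both separately with identical settings. Evidence on the effect's size is limited, so check whether each lineage gains mixed sites on the opposite reference. Base your counts, exclusions and final test on the matched alignments, and report the test before and after dropping samples.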